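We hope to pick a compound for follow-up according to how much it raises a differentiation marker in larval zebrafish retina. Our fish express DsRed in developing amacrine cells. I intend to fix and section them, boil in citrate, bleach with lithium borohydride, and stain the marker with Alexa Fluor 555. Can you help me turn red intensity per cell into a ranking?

First establish what the red measures. DsRed can survive both treatments in fixed zebrafish retina, so your winner might merely have the most reporter. Survival varies between labs, so check yours. Put unstained sections from each group through your exact protocol, and compare them with identically processed non-transgenic siblings at your measurement exposure. Keep 555 only if every group reaches that background. Otherwise, detect the marker in far-red, include no-primary controls from the DsRed line, and rank the compounds by background-corrected far-red intensity relative to vehicle.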